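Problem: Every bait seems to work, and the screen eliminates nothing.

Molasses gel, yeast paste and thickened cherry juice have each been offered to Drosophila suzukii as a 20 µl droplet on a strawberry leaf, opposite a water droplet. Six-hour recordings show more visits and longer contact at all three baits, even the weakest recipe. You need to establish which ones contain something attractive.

Such counts arise from two responses added together: flies react to the ingredients, and they investigate a moist, visible object. Water controls poorly for the second. Even plain agar can receive several times as many visits, sometimes rivalling food. Water can also vanish in an hour or so, although preventing drying may not close the gap.

To fix the screen, change the blank.

1. Heat agar in water without sugar, dye or preservative. Try 1–2%, an unvalidated starting range, and check without flies that droplets remain raised and bait-sized for six hours.
2. Dispense 20 µl warm, without scalding the leaf, and let it set.
3. Run each bait against agar, agar against water, and the baits against one another. Use opposite leaflets, randomise sides and supply drinking water separately.
4. Note drying times, keep scoring dried spots, and repeat the analysis for the period before drying.
5. Analyse visits and contact time separately within each pairing, with arenas as replicates. Report bait-to-agar ratios with confidence intervals.

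Credit a recipe with attraction only if it outperforms agar. The others may still stimulate feeding.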